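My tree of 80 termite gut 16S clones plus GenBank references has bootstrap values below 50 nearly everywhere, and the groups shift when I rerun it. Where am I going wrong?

My best bet is the alignment, particularly sequences that cover different parts of the gene. Open it in AliView and look, which should quickly separate the first two causes.

1. Poor overlap shows as staggered blocks with long end gaps. Use near-full-length references and drop very short clones, or trim to a shared region.
2. Reversed or misaligned sequences show as rows that match nothing, often on long branches. Clone inserts go in either way round, so orient them, remove vector and poor ends, and realign with SINA or MAFFT. Mask only ambiguous columns.
3. Chimeras are common in gut libraries and jump between groups. Screen with UCHIME against SILVA, and BLAST each half of any suspect separately.
4. There may be too little signal. Single reads rarely resolve relationships between phyla, and near-identical clones shuffle freely. Keep one representative per 99% cluster and build separate trees for each major group, with close termite-derived references and a nearby outgroup.

Then run IQ-TREE with model selection and 1,000 ultrafast bootstraps, treating 95 or more as good support. Some shifting between runs is expected wherever support is low.

If it stays poor, sequence representative clones from both ends, or place your reads on a full-length reference tree with EPA-ng. Collapse unsupported nodes, since you can still assign clones to groups without resolving the backbone.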